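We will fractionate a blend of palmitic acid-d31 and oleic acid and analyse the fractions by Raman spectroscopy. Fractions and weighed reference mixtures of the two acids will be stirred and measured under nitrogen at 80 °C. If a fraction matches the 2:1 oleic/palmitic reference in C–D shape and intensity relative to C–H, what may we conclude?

Matching to a mixture can deceive if the standard is patchy or physically unlike the unknown. Dried spots of these acids fail to reproduce ordered droplets in palmitate-loaded cells, probably from incomplete mixing, which is why DPPC-d62/DOPC is used there.

At 80 °C, however, both acids are above their melting points and form one liquid. Fraction and reference contain the same two substances in the same state, so relative band intensity tracks composition.

The authors may conclude that the fraction holds two parts oleic acid to one part palmitic, within measurement precision. The fatty acid references are appropriate as proposed.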